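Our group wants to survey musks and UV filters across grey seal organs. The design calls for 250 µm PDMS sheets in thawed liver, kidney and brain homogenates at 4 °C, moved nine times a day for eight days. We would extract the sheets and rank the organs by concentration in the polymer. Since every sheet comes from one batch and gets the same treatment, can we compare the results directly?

Identical handling doesn't give identical sheets at the end. They absorb lipid, and its contaminants get counted as though they were in the polymer. Expect weight gains around 1%, widely scattered, with brain giving about half of what kidney does. Brain is the fattier organ, so scaling by fat content points the wrong way.

One hunch is that membrane lipids enter PDMS reluctantly, though I could as easily suspect leftover water or residue. Run triplicate sheets and blanks per organ to see whether the gain clears weighing noise and agrees with extractable lipid after blank subtraction.

Put every sheet on a microbalance while clean and dry, and again after exposure, a wipe, a quick water rinse and drying. My first go would be C = A / [m(1 + Kf)], with blank-corrected amount A, starting mass m, that sheet's fractional gain f, and a compound-specific lipid/PDMS partition coefficient K. Use organ-average gains if the weighings are mostly noise, and rank the organs only once you have made those checks and corrections.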